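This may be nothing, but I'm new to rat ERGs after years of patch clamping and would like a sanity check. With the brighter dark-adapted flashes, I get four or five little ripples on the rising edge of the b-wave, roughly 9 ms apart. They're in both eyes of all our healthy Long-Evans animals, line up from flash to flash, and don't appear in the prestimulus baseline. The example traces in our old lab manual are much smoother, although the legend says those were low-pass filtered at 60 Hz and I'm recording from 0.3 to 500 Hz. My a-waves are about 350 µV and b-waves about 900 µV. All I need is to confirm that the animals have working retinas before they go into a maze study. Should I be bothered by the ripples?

No, those are oscillatory potentials, a normal part of a healthy ERG. They arise in the inner retina, largely from circuits involving amacrine cells, and ride on the rising b-wave with brighter flashes. A spacing of 9 ms corresponds to about 110 Hz, which is right for a dark-adapted rat. Their repeatability and absence from the baseline are also what you'd expect of a real response.

The manual's traces look smoother because a 60 Hz low-pass filter removes most of that activity. Keep your 0.3 to 500 Hz settings, which also preserve the a-wave better. Your amplitudes of 350 and 900 µV are entirely reasonable for healthy Long-Evans rats.

Measure the a-wave from baseline to trough and the b-wave from that trough to the peak. If a ripple makes the peak ambiguous, low-pass a copy at around 60 Hz with a zero-phase filter and read the b-wave peak from that, treating every animal alike. You don't need to analyze the ripples themselves.

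These animals have working retinas, so go ahead with the maze study. If the maze will be brightly lit, you can also document cone function by adding a light-adapted flash series after about ten minutes on a 30 cd/m² background. Keep the corneas lubricated until the rats are fully awake, since drying under anesthesia can damage the eyes you've just passed.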